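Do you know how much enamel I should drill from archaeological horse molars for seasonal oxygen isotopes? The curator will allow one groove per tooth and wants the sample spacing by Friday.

Aim for about 5 to 10 mg of enamel per sample, at 3 mm intervals, for carbonate oxygen isotopes. The measurement typically uses 1 to 2 mg or less, and the rest covers pretreatment losses and a repeat. Confirm the minimum with your laboratory before Friday, especially for phosphate analysis, where 10 to 15 mg is safer.

I would propose the following to the curator:

1. Cut one vertical groove, about 2 mm wide, along the best preserved ridge on the cheek side. Drill it in consecutive 3 mm segments, collecting each separately, since pooling would erase the seasonal signal.
2. Remove the cementum and clean the enamel surface along that strip first. Mention this in the request, as it widens the visible scar.
3. Drill about 0.5 to 0.8 mm deep with a diamond burr at low speed, staying clear of dentine. Each segment contains roughly 9 to 14 mg before collection losses.
4. Cover the full available crown height, so a 60 mm crown gives 20 samples and loses about 0.2 to 0.3 g of enamel. Horse molars grow roughly 30 to 40 mm a year, slowing towards the root, so the spacing is approximately monthly, although prolonged mineralisation makes each sample an average of several months.
5. Record each segment's distance from the junction of crown and root, clean the burr and tooth between samples, and photograph before and after.

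Choose lightly worn M2s or, better, M3s where possible, because M1 forms partly during suckling. If the curator wants a shorter groove, ask for at least 40 mm to capture about a year. If analysis costs are the limit, drill every segment but run alternate ones first, then fill in around the peaks and troughs.

Practise on an unaccessioned horse tooth and weigh the powder you recover. A photograph of that groove will also show the curator exactly what they are approving.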